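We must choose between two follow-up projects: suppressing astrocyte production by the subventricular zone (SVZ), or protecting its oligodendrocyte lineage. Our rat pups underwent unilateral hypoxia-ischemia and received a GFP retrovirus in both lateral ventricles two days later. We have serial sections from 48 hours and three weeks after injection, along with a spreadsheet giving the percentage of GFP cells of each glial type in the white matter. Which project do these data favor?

The choice depends on cell numbers, so work out how the percentages arose.

1. A conventional retrovirus labels accessible cells that divide around the time of injection. With D such cells and an infection probability p, there are pD founders.

2. Most of D consists of progenitors, which hypoxia-ischemia kills acutely. Stem cells survive and expand, but are probably too rare to fill the gap within two days. Expect fewer founders on the injured side.

3. Let g be the average number of descendants per founder present in the white matter at harvest. The labeled total there is N = pDg.

4. Define R = N(injured) / N(contralateral). If delivery is equal, p cancels, leaving R equal to the ratio of D multiplied by the ratio of g. Measure it by counting all GFP cells in matched three-week white matter sections.

5. A cell type with fraction f has fN members. Its injured-to-contralateral count ratio is therefore Q = R × f(injured) / f(contralateral).

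Comparing the spreadsheet percentages directly assumes that R is 1, and this can select the wrong project. If R were one third, a doubled astrocyte share would give Q = 2/3, a loss of labeled astrocytes.

Calculate Q for both lineages in each pup, keeping ambiguously stained cells separate. An astrocyte Q above 1 supports an excess from this labeled cohort. An astrocyte Q at or below 1, with a low oligodendrocyte Q, favors protection.

Then calculate R in the 48-hour SVZ. A low value suggests missing founders or very early death, while a later decline suggests poorer survival or expansion. Selective death can also shift percentages without any cell changing fate.

The expected deficit rests on limited evidence from one model and injection time, so use your own counts and check the contralateral baseline against hypoxia-only shams.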